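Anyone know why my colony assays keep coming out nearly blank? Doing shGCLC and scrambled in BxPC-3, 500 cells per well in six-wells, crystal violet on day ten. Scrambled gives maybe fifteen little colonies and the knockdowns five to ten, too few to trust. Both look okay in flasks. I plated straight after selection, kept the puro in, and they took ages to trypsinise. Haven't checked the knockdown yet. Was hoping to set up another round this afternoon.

Your scrambled cells are only plating at 3%, so the main problem is the setup. Most likely they were stressed by selection and long trypsinisation, then left alone in puro, which is harsher at low density. BxPC-3 also clones fairly poorly, so 500 cells and ten days is probably too little.

You can go this afternoon if the flasks have had a few days to recover and are growing well at 60 to 80% confluence. Otherwise, give them two or three days without puro first.

1. Leave puro out of the assay. Stable integrants should hold for two weeks without it.
2. Make the harvest gentler. Rinse twice with calcium-free PBS, give them five minutes in PBS with 1 mM EDTA, then use fresh, warm trypsin-EDTA and quench as soon as they lift. Check that you have single cells with over 90% viability.
3. Seed 500, 1,500 and 4,000 cells per well in triplicate for every line, in 3 mL of RPMI with 10% FBS. One density should give you a countable 50 to 150 colonies.
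4. Allow about 14 days, feeding gently every four or five. Stain all groups together once control colonies exceed 50 cells, fixing first so they don't wash off.
5. Pellet the leftover cells today for a GCLC western or qPCR, and glutathione if you can. Until then, the lower knockdown counts can't be interpreted.

To find the cause, add parental wells and a few scrambled wells with puro, and look at them tomorrow. Poor attachment everywhere points to the harvest, while later failure only in puro implicates the drug. If parentals do much better than drug-free scrambled cells, suspect incomplete recovery or toxicity from the vector.

If everything attaches but stalls, try 30 to 50% filtered conditioned medium in all groups and test for mycoplasma. Failing that, seed about 10,000 cells per well and quantify the crystal violet as a low-density growth assay.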